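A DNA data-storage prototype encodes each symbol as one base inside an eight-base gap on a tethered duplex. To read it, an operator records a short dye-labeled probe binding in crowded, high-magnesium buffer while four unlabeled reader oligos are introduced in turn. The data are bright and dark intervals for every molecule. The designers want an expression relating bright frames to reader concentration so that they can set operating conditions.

The usual derivation lets readers fill only vacant gaps, which misses their possible effect on probes already bound. Complementary readers at 100–600 nM can markedly shorten bright intervals without any designed toehold.

Suppose a bound probe leaves spontaneously at rate 1/τ₀, and readers at concentration C provide another exit at rate kC. Independent rates add, so 1/τ = 1/τ₀ + kC.

A movie of length T with frame time Δt and event frequency f contains N ≈ fτT/Δt bright frames. Dividing by the reader-free value gives

N/N₀ = (f/f₀)/(1 + kCτ₀).

Pure blocking omits that denominator and attributes the entire loss to frequency.

To obtain both factors, titrate matched and single-mismatch readers separately, including zero. Count events and fit dwell distributions at each level, taking the population-weighted mean when two exponentials are needed. Estimate k from the slope of 1/τ against C, and check missed events with shorter exposures. Operate where N best distinguishes the readers.

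This linear form is a trial model. The mechanism is unproven and laboratories report mixed results, so check your slope and set k to zero if it is flat.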